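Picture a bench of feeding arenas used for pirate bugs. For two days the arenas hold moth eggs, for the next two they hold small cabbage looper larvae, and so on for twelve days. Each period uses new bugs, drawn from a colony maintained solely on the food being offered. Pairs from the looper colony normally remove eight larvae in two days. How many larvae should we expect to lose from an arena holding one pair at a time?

Now, alternation can cut consumption of poor prey to about a third. That happens when a bug has just fed on something rich and can apparently coast on its reserves. But look at who is in these arenas. The bugs receiving loopers come straight from a looper diet, and none of them ate the eggs. Their nutritional state matches the one behind our baseline, so ordinary multiplication is right. Three looper periods at eight larvae each give about 24 per arena. Offer a surplus and count the survivors as usual.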